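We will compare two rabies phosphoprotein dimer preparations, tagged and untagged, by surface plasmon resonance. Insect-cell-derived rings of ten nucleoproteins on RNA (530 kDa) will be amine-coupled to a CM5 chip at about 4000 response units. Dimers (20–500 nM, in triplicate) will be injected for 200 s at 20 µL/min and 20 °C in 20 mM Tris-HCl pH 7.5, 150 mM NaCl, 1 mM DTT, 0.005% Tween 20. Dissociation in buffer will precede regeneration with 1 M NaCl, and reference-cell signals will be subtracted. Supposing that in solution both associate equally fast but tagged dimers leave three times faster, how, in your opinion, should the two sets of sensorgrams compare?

I start from what simple SPR kinetics assumes: a monovalent analyte binding isolated sites, with flow delivering and removing it quickly. Here I have a flexible dimer with two nucleoprotein-binding domains and a fairly dense surface, so I need to check both assumptions.

Could transport and rebinding hide the difference? Taking a dimer as about 70 kDa, capacity is roughly 500–1000 RU for one or two dimers per ring. At this flow, I estimate that transport matters little for association constants near 10⁵ M⁻¹ s⁻¹ but slows things about twofold near 10⁶. However, recapture depends on association rate and free sites, so at equal occupancy it slows both preparations by the same factor. It also leaves their equilibrium affinities unchanged.

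Could dimers bridge rings? In a dextran layer roughly 100 nm thick, ring centres would be about 30 nm apart, close enough for some bridging. That could add a slow tail and distort fitted constants. But a bridged dimer still escapes by breaking the same contacts, so weaker tagged contacts would preserve or widen the gap.

I therefore expect visibly different sensorgrams. At matched active concentrations, both should start with similar slopes, but the tagged curves should level off sooner and lower, reflecting a threefold higher Kd, with the relative gap in plateau height narrowing towards saturation. In buffer, tagged dimers should leave roughly three times faster. I would compare early dissociation from similar response levels, since late tails and absolute rates may not match solution behaviour.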